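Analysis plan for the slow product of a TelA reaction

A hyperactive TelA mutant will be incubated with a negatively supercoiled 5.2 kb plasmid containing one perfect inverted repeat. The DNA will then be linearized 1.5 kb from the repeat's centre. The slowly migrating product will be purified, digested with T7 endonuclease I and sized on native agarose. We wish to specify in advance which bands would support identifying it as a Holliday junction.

The primary expectation is bands at 3.7 and 1.5 kb, the individual arm lengths. Such junctions mostly behave as if cleaved on all four strands, even during short digests. Requiring the textbook two-arm products of 5.2, 7.4 and 3.0 kb could therefore reject a true junction, and we will treat them as secondary. Conversion to single arms will count as support provided that neither untreated junction nor nuclease-treated unreacted linear substrate yields those fragments. Because this expectation rests on qualitative evidence from one laboratory, we will set no required band ratio.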